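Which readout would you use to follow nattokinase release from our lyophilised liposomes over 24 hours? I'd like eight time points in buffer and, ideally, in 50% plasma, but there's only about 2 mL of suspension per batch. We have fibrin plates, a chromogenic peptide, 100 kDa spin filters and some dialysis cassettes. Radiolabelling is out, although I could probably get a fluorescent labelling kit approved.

I'd use the chromogenic peptide for buffer, separating released enzyme with the 100 kDa filters, and get the fluorescent kit approved for plasma. Nattokinase is about 28 kDa and should pass the filter, but in plasma it can be captured by inhibitors such as alpha-2-macroglobulin, so the filtrate would underestimate release.

Dilute 0.5 mL of suspension to 5 mL in each medium, split each into three tubes and mix gently at 37 °C. Take 150 µL at 0, 0.5, 1, 2, 4, 8, 12 and 24 hours. That leaves half the batch for controls, though check first that you can detect 5% release at this dilution.

For buffer, spin briefly at about 2,000 g, collecting only a third of the volume to limit stress on the vesicles, and read initial rates at 405 nm. Express these against an unfiltered sample lysed in 0.5% Triton, with matching detergent in its standards. Report the time zero value separately, since it includes leakage on rehydration.

For plasma, label the enzyme lightly with a far-red dye and remove free dye before encapsulation. Separate each sample on a small Sepharose CL-2B column, then measure the liposome and soluble fractions in detergent. This counts released enzyme even when it is bound to inhibitor. If the kit isn't approved, use the same columns and follow the loss of total peptide activity from the liposome peak after lysis. Don't subtract the intact rate, since small substrates may reach enzyme inside freeze-dried liposomes. This varies between preparations, so check yours by assaying the peak with and without detergent.

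Before committing a batch, spike free enzyme into empty liposomes in both media and measure recovery at 0 and 24 hours. This catches adsorption and self-digestion, both of which look like slow release. If filter recovery is below about 80%, block with BSA or use the columns throughout.

Keep the fibrin plates for confirming that a couple of late samples still digest fibrin. I'd skip dialysis, because common cassette cutoffs retain the enzyme and larger ones add their own lag.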